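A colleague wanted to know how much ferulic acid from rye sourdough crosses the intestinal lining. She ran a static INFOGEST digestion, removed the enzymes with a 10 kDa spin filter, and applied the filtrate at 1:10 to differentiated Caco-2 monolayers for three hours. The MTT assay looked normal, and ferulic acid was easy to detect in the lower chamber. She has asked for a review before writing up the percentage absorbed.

Repeat the experiment with a 3 kDa filter. Although 10 kDa removes intact enzymes, that filtrate can sharply lower transepithelial electrical resistance (TEER) while MTT stays normal. Her percentage may therefore include leakage between living cells.

She should digest water alongside the bread and centrifuge both at 4,500 × g for 10 minutes, then ultrafilter the supernatants at 4,000 × g for 60 minutes, all at 4°C. After 0.22 µm filtration, she can store them at −80°C and dilute them 1:10 in serum-free, phenol red-free DMEM.

She needs TEER readings immediately before and after the three hours, including on medium-only inserts. The treated after/before ratio must reach 80% of the control ratio, and viability must also reach 80% of control. If either fails, she should dilute further. Assaying ferulic acid before and after ultrafiltration will reveal losses.

This approach has limited support and mixed results in other laboratories, so her own pilot must confirm it before she reports absorption.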